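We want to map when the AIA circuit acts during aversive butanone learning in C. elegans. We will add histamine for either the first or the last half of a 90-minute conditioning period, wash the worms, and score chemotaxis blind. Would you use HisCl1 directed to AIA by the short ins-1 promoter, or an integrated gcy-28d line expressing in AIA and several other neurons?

Your map depends on a single interruption showing up in a final score. If a detour stays available, the score can be normal whenever you interrupt. Plant researchers meet this when a mobile RNA still bleaches leaves despite defective channels between cells, probably because it also travels by sap and other channels.

For you, the probable detour is through neurons that the short ins-1 line leaves active. That line learns even with histamine present throughout conditioning, so both windows would look unimportant, and you might decide that AIA has no role in training.

Use the gcy-28d line, in which silencing nearly abolishes this learning. First confirm the defect with 10 mM histamine for the full 90 minutes, then try each half, including odor-free and histamine-free controls. A sensitive window initially belongs to the whole silenced group. To connect it to AIA, knock down HisCl1 there with sense and antisense RNA from the long ins-1 promoter, repeat that window, and see whether learning comes back.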